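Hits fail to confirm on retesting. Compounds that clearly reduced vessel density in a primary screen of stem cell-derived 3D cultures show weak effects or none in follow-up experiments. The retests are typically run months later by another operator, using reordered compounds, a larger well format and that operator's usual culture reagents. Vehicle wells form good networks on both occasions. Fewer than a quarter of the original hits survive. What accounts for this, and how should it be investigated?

My best bet is that the retest medium masks real activity, with some primary false positives on top. Good vehicle networks show that both cultures work, but not that they are equally sensitive. In order of likelihood:

1. The reagents differ. Check VEGF and FGF2 first. These cultures can form similar networks with or without them, but supplements favour outward sprouting over assembly within spheroids, so a compound can disrupt vessels in one medium and spare them in the other, in either direction. Extra serum or albumin also binds compounds, and richer matrix can override inhibition. Compare recipes and lots, then standardise them.
2. Some hits were noise or artefacts, and selecting extremes exaggerates effects. Check the original plates for edge patterns, toxicity and imaging failures, and require replicated dose responses.
3. The format changes exposure. Match cell density, gel thickness, medium-to-gel ratio and dosing time, counting gel volume in the final concentration.
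4. The compounds differ. Library stocks can contain active impurities or be at the wrong concentration. Check old and new material by LC-MS, and look for precipitation.

To separate these, have one operator test about six failed hits and two confirmed ones in the original format, crossing original and reordered compound with original and current reagents. Use one cell batch, three doses and triplicate wells, plus a titration of a reference inhibitor such as sunitinib to reveal sensitivity shifts.

If activity follows the reagents or the stock, you have your cause. If everything works, test format and then operator. If the reference works but failed hits stay inactive throughout, treat them as probable false positives. In future, confirm hits promptly under screening conditions before changing anything. Lines may differ, so check whether yours forms networks without VEGF and FGF2. If so, screen with and without them, each against its own vehicle, and accept hits from either.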